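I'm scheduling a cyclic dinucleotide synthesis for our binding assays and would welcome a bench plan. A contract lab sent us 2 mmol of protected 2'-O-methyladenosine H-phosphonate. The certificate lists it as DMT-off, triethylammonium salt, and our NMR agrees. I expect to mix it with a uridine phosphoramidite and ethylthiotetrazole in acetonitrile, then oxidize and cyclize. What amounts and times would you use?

The words "DMT-off, triethylammonium salt" stand out. They mean your material would bypass the acid and pyridine treatment that normally precedes coupling, and it may barely dissolve in acetonitrile as supplied. Ethylthiotetrazole would not solve that, nor would pyridinium trifluoroacetate. I would keep the treatment, assuming your protecting groups are compatible.

Take the salt up in 24 mL dichloromethane. Add 0.36 mL water and 24 mL of 6% dichloroacetic acid in dichloromethane, allow 10 minutes, and add 36 mmol pyridine. Evaporate, then dry down from anhydrous acetonitrile three times. Carry everything forward, since purification could remove the pyridinium dichloroacetate that probably promotes coupling.

Above all, make sure the residue dissolves in 5 mL dry acetonitrile. Then add 2.6 mmol amidite in 15 mL acetonitrile, leaving out the ethylthiotetrazole. After 10 minutes at room temperature, oxidize with 6 mmol tert-butyl hydroperoxide for 30 minutes. Quench, detritylate and cyclize normally.

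This advice rests on a single substrate. If your untreated salt dissolves freely at 0.1 M, compare both routes on a small scale before dropping the treatment.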